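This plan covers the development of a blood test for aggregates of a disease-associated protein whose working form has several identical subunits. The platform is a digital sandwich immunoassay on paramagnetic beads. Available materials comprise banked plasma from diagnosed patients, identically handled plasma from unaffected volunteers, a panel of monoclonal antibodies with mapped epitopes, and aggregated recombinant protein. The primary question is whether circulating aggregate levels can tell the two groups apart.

The decisive step will be choosing the antibodies on real plasma. Two candidate designs will be tested on no fewer than ten patients and ten volunteers.

The conventional candidate uses a single clone in both positions. It rejects monomers, but normal oligomers carry the epitope more than once and cannot be assumed to fall apart in plasma. Volunteers may therefore read almost as high as patients.

The alternative captures through a site accessible in all conformations and detects a site uncovered only by unfolding. For p53, this means DO-1 beads with biotinylated PAb240. For other proteins, its advantage is unproven until this comparison is made.

For each candidate, we will plot individual readings against the blank and calculate the area under the ROC curve. The design that discriminates while keeping volunteers close to background will go forward. Response to recombinant aggregates will only confirm that reagents work, since the brighter pair there can be the worse one in plasma.

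Follow-up checks will cover total protein normalisation, anti-mouse antibody interference and imaging of captured clusters, as unfolded monomer could supply some signal.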